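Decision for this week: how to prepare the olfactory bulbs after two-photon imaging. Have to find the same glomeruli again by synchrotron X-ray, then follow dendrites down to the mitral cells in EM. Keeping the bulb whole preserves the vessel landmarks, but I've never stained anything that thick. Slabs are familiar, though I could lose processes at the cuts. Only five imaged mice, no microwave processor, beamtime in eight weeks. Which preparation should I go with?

Go with one thick dorsal slab per bulb, about 600 µm, cut parallel to the imaging window with the pial surface intact. That keeps the vessel landmarks, glomeruli and mitral cells in one piece, since the dorsal mitral layer usually lies about 200 to 400 µm down. You will lose some long lateral dendrites, but should keep the primary dendrites if you leave at least 500 µm around the imaged field. Eight weeks and five mice leave little room to develop whole-bulb staining.

Before perfusion, label the blood with a fluorescent dextran and take a two-photon stack from the surface to the mitral layer, plus a surface photograph. Penetrating vessels and their branch points will be your best registration marks. Perfuse with 2% paraformaldehyde and 2.5% glutaraldehyde in cacodylate, and postfix overnight in the cold. Support the bulb in agarose, take the slab in a single vibratome pass, clip one corner for orientation and photograph the vessels before osmium hides them.

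Use a Hua-style stain, which needs no microwave. Start with 90 minutes each in 2% osmium and 2.5% ferrocyanide. Follow with 1% thiocarbohydrazide for 45 minutes at 40 °C, osmium for another 90 minutes, 1% uranyl acetate overnight and lead aspartate for two hours at 50 °C, washing before each. Embed flat in hard epoxy. Ask the beamline now about sample width, energy and dose, because a stained slab absorbs strongly edge-on.

Spend the first three weeks on unimaged littermates, checking uniformity by laboratory micro-CT and central membranes by EM. Process one imaged mouse in week four and confirm that you can find its glomeruli, then do the rest in two batches by week six.

If the practice slabs clip the mitral layer where the bulb curves, go to 800 µm and lengthen the incubations. I would only choose whole bulbs if you need distant lateral dendrites or widely separated glomeruli, and only after two practice bulbs had stained evenly without cracks.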